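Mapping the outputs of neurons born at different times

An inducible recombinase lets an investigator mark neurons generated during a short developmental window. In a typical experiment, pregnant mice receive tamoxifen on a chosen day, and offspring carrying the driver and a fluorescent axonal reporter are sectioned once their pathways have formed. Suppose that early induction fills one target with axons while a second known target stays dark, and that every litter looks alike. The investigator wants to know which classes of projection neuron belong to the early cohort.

A hasty report would assign the cohort to a single class, although the driver may have captured two. An axon becomes visible only if its neuron both recombines and expresses enough reporter to be detected. Some reporters are brilliant in one cell type and nearly invisible in its neighbor. Because every animal carries the same reporter, additional litters reproduce the omission.

Of the following steps, the second and third matter most.

1. Cross the driver to a broadly expressed, directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ, and identify the cells that recombine at each induction time.
2. Induce when tagging of the missing class peaks, and examine its axons with the original tracing reporter. If they are undetectable even then, their absence at other times tells you nothing.
3. Repeat the early induction with a tracing reporter at a different locus. Hold drivers, dose and timing constant.
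4. Count each subtype with each reporter. Calculate density as labeled cells divided by layer length, and composition as the subtype count divided by all labeled cells. Both are needed because a small, densely labeled structure may supply a modest share of the total.
5. Trust the patterns that reporters share. Where they differ, accept projections traceable to labeled source neurons, and regard their absence with the other reporter as a likely detection failure. Inspect each target for labeled resident neurons, whose processes can resemble incoming axons.

The second reporter may have its own bias. Bright membrane labeling, for example, can make faint cell bodies hard to count. Evidence on the size of these biases is too limited to supply a correction factor, so compare reporters in your own system. Extra crosses matter less if yours is already validated in the class you wish to exclude. Otherwise, until the checks are done, state where axons were detected with that reporter and that other populations may also have been tagged.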